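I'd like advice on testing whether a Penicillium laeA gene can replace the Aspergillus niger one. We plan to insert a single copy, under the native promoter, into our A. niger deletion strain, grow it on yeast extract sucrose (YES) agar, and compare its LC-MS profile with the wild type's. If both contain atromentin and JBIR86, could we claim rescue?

Your evidence would be normal performance amid plenty, and an undemanding test can pass a defective system. Steroid-treated zebrafish larvae can have intact-looking muscle until warming makes them swim, probably because rest puts too little strain on weak fibres.

YES is your resting condition, and even a useless gene would appear to rescue. For reasons still unknown, A. niger makes atromentin, JBIR86 and asperrubrol on YES without LaeA, although all three need it on Czapek yeast autolysate (CYA) agar.

Move the test to CYA, and include the deletion carrying an empty vector. Grow all three strains for seven days at 25 °C in darkness. Claim rescue if the compounds are present in the wild type, missing from that control, and restored by the foreign gene.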